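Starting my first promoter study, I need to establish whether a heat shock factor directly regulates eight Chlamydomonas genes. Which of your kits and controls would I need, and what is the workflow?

I don't sell kits, but I would use ChIP-qPCR to show binding and RT-qPCR in an HSF-depleted strain to show dependence. You need a plant ChIP kit with protein A/G beads, an antibody validated against your factor (probably HSF1), DNA cleanup columns, an RNA kit with DNase, reverse transcriptase and SYBR mix.

1. Find heat shock elements in each promoter, including just downstream of the transcription start, and design two or three 80 to 150 bp amplicons. Test primer efficiency, as this GC-rich DNA often needs 3 to 5% DMSO.
2. Grow three independent mid-log cultures of control and knockdown strains. Cell-wall-deficient strains lyse more easily.
3. Shift half of each from 25°C to 40°C using prewarmed medium. Collect RNA at 0, 30 and 60 minutes.
4. At 30 minutes, fix in 0.35 to 1% formaldehyde for 10 minutes, quench with 125 mM glycine and sonicate to 200 to 500 bp.
5. Save input, immunoprecipitate overnight, wash, reverse crosslinks and quantify as percent input.

Include IgG, an unbound region, and HSP70A and HSP22F as positive controls. For expression, use a reference such as CBLP after checking its stability under heat. Pilot the positive controls before tackling all eight genes.

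Binding plus reduced induction in the knockdown supports direct regulation, and mutating the element in a luciferase reporter confirms it. ChIP can miss occupied sites, so run that reporter test on any HSF-dependent gene with an element but no enrichment before calling it indirect. Without a good antibody, use a tagged factor with an untagged control.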